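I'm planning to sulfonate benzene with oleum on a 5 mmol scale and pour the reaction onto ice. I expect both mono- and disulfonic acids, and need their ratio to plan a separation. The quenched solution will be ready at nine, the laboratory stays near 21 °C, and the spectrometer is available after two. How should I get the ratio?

Your products will spend hours beside leftover reagent, which can let a composition drift before it is measured. Crude di- and trisulfonated emodin, for example, turn into one monosulfonic acid within about three hours in acetonitrile/hexane at room temperature, presumably by hydrolysis.

Such easy reversal needs an activated ring, however, and yours carries no electron-donating groups. Benzenesulfonic acids require hot aqueous acid to desulfonate, so five hours at 21 °C won't move the ratio.

Dilute an aliquot in D₂O that afternoon and record one fully relaxed proton spectrum. Divide a resolved integral for each acid by its proton count, and plan the separation from those values.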